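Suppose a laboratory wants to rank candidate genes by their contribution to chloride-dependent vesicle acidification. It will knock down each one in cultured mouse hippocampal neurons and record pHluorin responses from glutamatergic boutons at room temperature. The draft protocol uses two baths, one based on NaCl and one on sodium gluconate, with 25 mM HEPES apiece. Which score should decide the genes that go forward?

Most people would first score the gap between the final fluorescence levels in the two baths.

Question 1. Why would that give a misleading ranking?

Answer: The gap requires gluconate together with high HEPES. Ordinary boutons recover completely when gluconate is paired with 5 mM HEPES, or when methanesulfonate is used at 25 mM HEPES, although chloride is just as low. Even with buffer matched, the score would rank genes by their influence on a plateau that chloride removal alone does not produce.

Question 2. Which feature does reflect chloride?

Answer: The speed of acidification does. Its time constant is normally around 5 seconds and lengthens with either substitute. Chloride leaving the vesicle likely sustains proton pumping by aiding glutamate entry.

Question 3. How should the protocol change?

Answer: Test gluconate in 5 mM HEPES and methanesulfonate in 25 mM HEPES, each beside chloride with equal buffer. Quench surface fluorescence with acid just after stimulation and fit the protected signal's decay. Divide each substitute's time constant by its control's, and advance genes whose knockdown shifts both ratios in the same direction.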